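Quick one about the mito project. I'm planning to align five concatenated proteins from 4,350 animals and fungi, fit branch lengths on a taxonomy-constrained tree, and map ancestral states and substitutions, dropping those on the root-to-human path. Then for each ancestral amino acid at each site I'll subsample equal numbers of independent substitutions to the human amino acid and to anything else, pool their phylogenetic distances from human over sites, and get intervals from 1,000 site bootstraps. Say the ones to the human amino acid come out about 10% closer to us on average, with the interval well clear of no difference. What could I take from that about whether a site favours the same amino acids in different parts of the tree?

Let's start with what we'd expect if preferences never changed. At one site, with one ancestral amino acid, the chance that a substitution lands on the human residue would be the same anywhere in the tree. Crowded clades and long branches affect where substitutions happen, but equally for both classes. Because we take equal numbers within each site and ancestral state, pooling can't give one class extra weight either. So tree shape and subsampling really do cancel.

Reconstruction error needn't cancel. If we miss a change on the human path, we may infer several parallel gains of the human residue in nearby side branches, and these survive our filter. To explain the result, those false events would have to make up roughly a tenth of the human class or more. Dense sampling makes that less likely, though unresolved taxonomic nodes deserve a check by dropping uncertain events and branches adjoining the path.

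What else differs between near and far lineages? Base composition and mitochondrial genetic codes do, and the site bootstrap won't remove their effects. As a rough illustration, with equally common near and far events at distances of one and three, we'd need the human class to split 60:40 to get our 10%. Mutation bias can do that for individual amino acid pairs, but its direction varies among pairs, so only part survives pooling. We can measure that part by comparing the same ancestral-to-derived change at sites where the derived residue is and isn't the human one.

We'd therefore have good evidence that substitution tendencies vary across the tree, most likely because sites favour different amino acids in different lineages, with human residues more acceptable in our relatives. The same-pair comparison would show how much is site-specific. The 10% is an average, so it doesn't identify which sites shift, measure fitness differences, or distinguish epistasis from changing environments.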